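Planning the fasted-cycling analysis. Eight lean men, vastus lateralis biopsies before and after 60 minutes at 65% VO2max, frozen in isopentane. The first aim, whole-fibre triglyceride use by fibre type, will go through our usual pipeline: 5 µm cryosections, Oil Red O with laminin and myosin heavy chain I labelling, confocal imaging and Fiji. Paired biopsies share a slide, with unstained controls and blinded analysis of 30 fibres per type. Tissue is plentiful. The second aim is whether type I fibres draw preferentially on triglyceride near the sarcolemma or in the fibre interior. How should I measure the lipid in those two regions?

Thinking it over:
The easy extension would be to shrink each laminin outline by a couple of micrometres in Fiji and compare the resulting ring with the core. Fibres may swell after an hour of cycling, diluting lipid per unit area, but I could track that through cross-sectional area. The ring and core also start with different amounts of lipid, which comparing fractional losses would handle. Neither issue rules out the method.

I am less comfortable about whether the lipid stays put between biopsy and image. An unfixed cryosection thaws onto the slide, then meets a solvent-based stain that can fuse, smear or displace droplets. Short movements barely affect a whole-fibre total, but the subsarcolemmal pool occupies a thin, uneven layer right at the edge. Lipid from just outside could enter my ring, and the ring would already include droplets lying between the outer myofibrils. Sharing a slide equalises the treatment without recovering the original positions.

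The droplets also change during the ride. As they shrink, some will fall below what confocal imaging and my threshold can detect, so they will appear completely consumed. If the two regions start with different droplet sizes, equal fractional use could look like preferential use. Blinding and more fibres would leave that bias intact, and it could be as large as the regional difference I am seeking.

Tissue is plentiful and the biopsies are still ahead, so I can avoid both problems. I'll put a small fresh piece of each straight into glutaraldehyde, post-fix with osmium and use transmission electron microscopy. Blinded point counting on systematically sampled fields will give subsarcolemmal lipid per fibre surface area and intermyofibrillar lipid per myofibrillar volume, with type I fibres identified from Z-disc width and mitochondrial content. I'll compare fractional depletion within each man, leaving Oil Red O for the first aim. The ring might have given the right answer, but I am fairly sure I couldn't have distinguished that answer from an artefact.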